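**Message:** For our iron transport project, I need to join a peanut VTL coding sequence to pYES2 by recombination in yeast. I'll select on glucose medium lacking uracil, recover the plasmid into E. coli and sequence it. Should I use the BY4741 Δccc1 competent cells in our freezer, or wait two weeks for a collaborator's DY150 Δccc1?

**Reply:** People often fear that a membrane protein will be toxic during cloning, but glucose keeps your promoter repressed.

Choosing between lineages can matter whenever growth depends on how well a foreign protein serves its host. With these two, a VTL can rescue high-iron growth in DY150 and appear inactive in BY4741.

For that to mislead you, though, colonies must depend on VTL activity. Yours depend only on the plasmid's URA3 marker, with no iron challenge, and your answer comes from sequencing.

Use the frozen BY4741 cells. Transform them with the cut vector and overlapping insert, include a vector-only plate to gauge empty clones, and recover plasmids from several colonies.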